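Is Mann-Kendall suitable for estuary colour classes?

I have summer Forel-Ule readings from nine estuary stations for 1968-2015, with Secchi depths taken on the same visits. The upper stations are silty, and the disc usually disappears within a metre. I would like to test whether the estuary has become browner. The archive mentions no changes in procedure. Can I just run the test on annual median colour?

First tabulate, year by year, how often those silty stations reach class 12. Classes 12-21 belong to the Ule set, and older crews may have carried only the Forel set, 1-11, without saying so. Mann-Kendall would read the arrival of the second set as browning.

If high classes are nearly absent early but common later at similar Secchi depths, treat the early period as probably capped. Remove it whole, since removing only silty samples favours clear water, and test from when high classes become regular. If they occur throughout, keep every year.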